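Fluorescent Mmm1 protein is meant to show where two yeast compartments, the endoplasmic reticulum and mitochondria, touch. Yet some of its spots have no mitochondrion beside them. Nobody knows why, but count every spot and you count contacts that aren't there.

In cultured retina, βIII-tubulin staining is meant to measure regrowing nerve fibers. After a loss of blood supply, however, more support cells crawl out, and some stain too. The biology differs, but each measurement credits everything marked to one source.

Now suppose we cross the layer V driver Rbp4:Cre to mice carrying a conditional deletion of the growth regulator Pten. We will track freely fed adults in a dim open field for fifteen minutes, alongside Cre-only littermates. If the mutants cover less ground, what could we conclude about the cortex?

Again we're trusting a single label, and whatever else it selects will be booked to our target. Our counterpart of the stray spots and support cells is the liver, where this driver also recombines. We could mistake an unwell mouse for a faulty circuit, and littermates wouldn't tell us.

When Rbp4:Cre activates another growth regulator, MEK1, livers enlarge, low activity may be systemic, and even mild rationing can kill. For Pten, that's grounds for suspicion, so check liver recombination and liver-to-body weight ratios first. Report only lower spontaneous activity until a brain-restricted deletion reproduces it. And if you add reaching, pilot the schedule used for MEK1 mutants: just 2-4 hours without chow before one daily 5-minute session.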